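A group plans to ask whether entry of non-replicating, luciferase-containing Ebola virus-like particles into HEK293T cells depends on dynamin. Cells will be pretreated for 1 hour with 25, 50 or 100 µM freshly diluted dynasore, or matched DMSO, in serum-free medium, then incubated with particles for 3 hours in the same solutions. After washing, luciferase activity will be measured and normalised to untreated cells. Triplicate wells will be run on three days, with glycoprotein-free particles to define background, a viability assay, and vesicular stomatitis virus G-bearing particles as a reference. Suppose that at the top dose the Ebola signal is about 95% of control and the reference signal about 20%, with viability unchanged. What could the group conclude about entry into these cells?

Dynamin is a GTPase that pinches off clathrin-coated pits and certain other endocytic vesicles from the plasma membrane. Dynasore inhibits it rapidly and reversibly, so particles that depend on dynamin should give less luciferase signal while the drug is present. Particles bearing vesicular stomatitis virus G enter mainly by clathrin-mediated, dynamin-dependent endocytosis, which makes them a test of whether the treatment has worked.

That test matters for a negative result, because an inactive inhibitor would also leave the Ebola signal unchanged. Dynasore can lose potency through binding to serum proteins or poor storage, and its effect fades on washout. Here, however, it is freshly diluted, used without serum and kept on the cells throughout the three hours with particles. Most decisively, it cuts the reference signal by about 80% in the same cells at the same dose. Inactive drug therefore cannot explain the result. Unchanged viability and the preserved Ebola signal also argue against the reference falling through cell death or general inhibition of luciferase.

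Against that fivefold reduction, a signal of 95% is within the usual variation of such an assay and amounts to essentially no effect. If the Ebola particles relied on dynamin as the reference particles do, their signal should have fallen substantially too.

The group could conclude that entry of these Ebola virus-like particles into HEK293T cells is largely independent of dynamin under the conditions tested, being unaffected by a dose of dynasore that strongly inhibits a dynamin-dependent route. This fits uptake by macropinocytosis, although the experiment does not itself identify the route. They should report background-subtracted values for both particle types at all three doses, alongside the DMSO controls and the variation across the three days.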